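RNA staining is used to map where a conditional deletion has removed a receptor from the mouse brain. A region can stain almost normally, however, while many of its neurons have no receptor currents. The colour reaction is nonlinear, and expressing cells probably hide the others, so the deletion is underestimated.

A cellular reporter is used to find which residues a bacterial sensor kinase needs. But a severely weakened kinase can still drive the reporter fully, so important residues are overlooked. Neither readout falls in proportion to the thing it is meant to report.

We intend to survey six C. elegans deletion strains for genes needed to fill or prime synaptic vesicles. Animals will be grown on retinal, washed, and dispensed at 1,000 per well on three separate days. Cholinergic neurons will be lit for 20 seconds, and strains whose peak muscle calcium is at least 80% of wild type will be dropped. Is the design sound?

This design eliminates candidates on the strength of a normal-looking output. Wherever partial activity can produce such an output, the errors run toward calling necessary parts dispensable. Transmitter release is the hidden quantity, like receptor function or kinase activity, and the calcium peak is our stain or reporter. The survey could drop exactly the genes it seeks, probably because muscle compensates by becoming more excitable. Nor can we count on that compensation to flag them with an oversized peak.

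Both other cases require a direct measurement, but these worms offer a convenient first test: severe loading and priming defects that spare the peak appear as earlier fatigue. Replace the 20-second stimulus with about 120 seconds of continuous light. Correct for the blue-light offset, normalise each trace to its own peak, and retain strains that sink below wild type after roughly 20–25 seconds. Keep recording peak height as well, because other defects change only amplitude.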